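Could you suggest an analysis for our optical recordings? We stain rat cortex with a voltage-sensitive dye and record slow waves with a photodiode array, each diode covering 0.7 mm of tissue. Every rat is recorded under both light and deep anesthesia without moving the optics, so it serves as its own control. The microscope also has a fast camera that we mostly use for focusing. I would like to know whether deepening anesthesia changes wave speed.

Put that camera to work, and record finely resolved waves at both of your doses. Pairing controls for differences between rats, but anesthetic depth may change wave structure within a single diode's patch. Pooling that patch averages arrival-time gradients pointing in different directions. They partly cancel, and since speed is their inverse magnitude, it rises. The state with more intricate waves gains more, possibly enough to reverse the order. Its waves also look flatter, so good plane fits in every rat offer no protection.

Within stable segments, detect upward transitions in each pixel and group them into waves. From arrival times T, calculate v = 1/√((∂T/∂x)² + (∂T/∂y)²). Then bin the raw frames in stages up to 0.7 mm, repeating detection at each stage. Plot speed, planarity, wave count, and interwave interval against bin width for both depths.

Believe a ranking that holds as the bins shrink, and describe it as scale-dependent if the curves cross. Repeat with a second transition detector. If the camera proves too noisy, report apparent speed at 0.7 mm and name unresolved complexity as an alternative explanation.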